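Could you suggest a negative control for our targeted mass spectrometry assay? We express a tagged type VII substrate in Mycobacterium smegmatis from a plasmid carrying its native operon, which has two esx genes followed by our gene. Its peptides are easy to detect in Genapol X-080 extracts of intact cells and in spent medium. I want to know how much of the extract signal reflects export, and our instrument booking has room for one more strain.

Most people would first change the secretion motif tyrosine to alanine and subtract that strain's peak areas. However, a motif mutant can stop releasing protein into the medium while remaining fully extractable. Subtracting it could erase essentially your whole signal, whichever detector you use.

Spend your extra strain on deleting both esx genes from the plasmid. Preserve the promoter and the substrate's ribosome-binding site, coding region, motif and tag.

Measure the same peptides in whole cells, medium, extract and extracted pellet from both strains. Add peptides from a cytosolic protein to monitor lysis and from a native surface protein to verify extraction and general export. Accept the control if the substrate disappears from both medium and extract but remains readily measurable in cells. It need not accumulate there.

If extract peptides persist, consider chromosomal esx copies, pair-independent export or nonspecific extraction, and test a mutant of the responsible secretion system. Support for this deletion is narrow and qualitative, so these checks matter. Confirm exposure separately by immunostaining intact cells.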